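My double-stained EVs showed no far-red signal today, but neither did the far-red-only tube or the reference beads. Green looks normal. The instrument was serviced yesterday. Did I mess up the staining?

Almost certainly not. The reference beads don't depend on your staining, so losing their signal too points to the instrument, especially straight after a service.

The likeliest cause is a reset configuration. Check that the red laser is enabled, the right filter or detector is selected, and the gain and threshold match your last good run. Next is hardware: a filter left out or misplaced, or a red laser left disconnected or misaligned.

Use the beads to tell these apart. If restoring the settings brings them back, you're ready to rerun. If not, check the laser status and, if your instrument allows it, view them in scatter with only the red laser. No scatter suggests the laser or its alignment, while normal scatter without fluorescence suggests the filter or detection path. In either case, ask the facility manager to call the engineer back, and send bead results from before and after the service. Don't open the laser housing yourself.

Meanwhile, keep your stained EVs at 4 °C in the dark, undiluted if possible. They will usually be readable tomorrow, but for a longer wait, use another instrument or stain afresh. Today's green data should be usable if the green beads read as usual. Once the channel is back, run the beads, then the far-red-only tube, before using any double-stained sample.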